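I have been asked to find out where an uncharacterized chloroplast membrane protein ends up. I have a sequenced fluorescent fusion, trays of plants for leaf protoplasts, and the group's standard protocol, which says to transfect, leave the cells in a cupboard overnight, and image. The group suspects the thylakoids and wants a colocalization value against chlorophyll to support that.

The cupboard could decide my answer. Without light, a thylakoid protein can enter the chloroplast yet remain stranded in the stroma. I will shift the plants to a reversed cycle, making my night their day, then divide the transfected cells between growth light and darkness for 12 hours at 22 °C. The dark half helps me separate import from onward delivery. Should illumination bring the fusion onto chlorophyll while a stromal control stays apart, I will report the illuminated location. The precedent is a single protein, so I cannot assume mine responds.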